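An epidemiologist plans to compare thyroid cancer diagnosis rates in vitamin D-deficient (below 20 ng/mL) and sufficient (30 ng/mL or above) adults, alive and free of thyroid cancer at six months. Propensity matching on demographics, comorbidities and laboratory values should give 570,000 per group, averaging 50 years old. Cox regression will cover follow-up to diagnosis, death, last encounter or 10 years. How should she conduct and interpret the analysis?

She should run the Cox model as planned, starting the clock at the six-month landmark and censoring at death, last encounter or ten years. The result is a cause-specific hazard ratio, which compares thyroid cancer diagnosis rates among people still alive and under observation.

Deficient adults may well die sooner, but that is unlikely to distort this comparison. Cox regression removes people from the risk set when they die, so shorter survival does not itself lower the estimated rate. Material bias would require deaths to be common and to selectively remove people prone to thyroid cancer, differently in each group. At an average age of 50, most will survive the decade, and the main causes of death have little connection with thyroid cancer. Even for absolute risk the effect is small. If, as a rough illustration, 10% of one group and 6% of the other died steadily over ten years, their time at risk would differ by only about 2%.

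She should confirm balance after matching, with standardised differences below 0.1, use standard errors that account for the pairs, and check proportional hazards. She should report events, person-years and the hazard ratio with its confidence interval, alongside cumulative incidence calculated with death as a competing event.

A ratio above 1 would mean that deficiency is associated with more frequent diagnosis, while a narrow interval around 1 would argue against any important association. With so many participants, effect size deserves more weight than the P value, and matching alone cannot establish causation.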